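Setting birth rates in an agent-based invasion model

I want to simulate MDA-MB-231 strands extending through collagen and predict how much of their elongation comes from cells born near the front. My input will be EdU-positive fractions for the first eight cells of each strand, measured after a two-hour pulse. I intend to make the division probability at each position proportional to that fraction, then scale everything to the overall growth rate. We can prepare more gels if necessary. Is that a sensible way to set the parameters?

That rule could put your births at the wrong end. In these strands, DNA synthesis is concentrated among followers, but cells shift tipward during G2 and leaders divide most often. Your model would then underestimate births at the front, and scaling to overall growth would leave that error in place. Laboratories don't all see this pattern, so measure it in your gels first.

Repeat the pulse, fix immediately, detect EdU and stain for phospho-histone H3. In several independent preparations, score ranks 1–4 individually and pool ranks 5–8, sampling enough strands to capture rare mitoses. At each rank, calculate S = EdU-positive cells / cells scored and M = phospho-histone H3-positive cells / cells scored.

If the two profiles have the same shape, keep your EdU weights. If M/S increases toward the tip, use M instead. Assuming mitosis lasts about equally long at each position, set the birth rate at a rank to your mean per-cell division rate × M at that rank / M across all scored cells. Then run the elongation prediction with those rates.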